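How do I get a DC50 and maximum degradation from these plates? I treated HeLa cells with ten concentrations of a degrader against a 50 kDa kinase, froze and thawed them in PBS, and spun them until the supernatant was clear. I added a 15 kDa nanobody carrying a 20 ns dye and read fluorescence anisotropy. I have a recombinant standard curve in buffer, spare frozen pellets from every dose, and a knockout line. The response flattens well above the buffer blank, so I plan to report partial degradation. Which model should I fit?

Treat lysates from your spare pellets with a nuclease and remeasure before fitting anything. DNA and RNA stay dissolved through a hard spin, and they can slow the free probe by raising viscosity or binding a cationic dye. Your plateau could be this background masquerading as surviving kinase.

Anisotropy follows r = r0/(1 + τ/θ), where r0 is about 0.4, τ is the lifetime and θ is the rotational correlation time, roughly 0.6 ns per kDa. Your probe should read about 0.12 free and 0.26 bound. Lengthening its θ by half gives 0.16 with no kinase present.

1. Freeze-thaw three times in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. The enzyme requires magnesium.
2. Add a Benzonase-type nuclease to cut both DNA and RNA. Start with 90 minutes at 37 °C for 50 million cells per mL.
3. Spin at 20,000 × g for 20 minutes at 4 °C, give the supernatant 10 minutes with probe, and read.
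4. Subtract a matched aliquot containing an irrelevant nanobody with the same dye. Subtraction alone cannot recover lost range.
5. Replace your buffer standards with subsaturating kinase spikes in identically digested knockout lysate, keeping total lysate constant.
6. Take 3.3σ/slope as the detection limit, with σ the standard deviation of digested knockout blanks.

The benefit varies and the viscosity explanation is unproven, so compare the control probe in buffer, digested lysate and lysate incubated without enzyme. Raise the dose or time until background stops falling. If some remains, check probe-free lysate for optical background, then test nonspecific binding. Blot to confirm that the kinase stays intact and soluble, and digest colder if it does not.

Now express concentrations relative to vehicle and fit a four-parameter logistic curve. If the bottom lies below the detection limit, report maximum degradation as a lower bound.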